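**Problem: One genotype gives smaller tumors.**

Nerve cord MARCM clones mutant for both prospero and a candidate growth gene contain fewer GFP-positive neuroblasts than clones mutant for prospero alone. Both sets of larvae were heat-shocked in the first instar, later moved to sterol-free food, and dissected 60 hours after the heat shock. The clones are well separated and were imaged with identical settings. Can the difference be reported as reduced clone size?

**Answer:** Yes. GFP undercounts become a concern when late-induced prospero clones spend about a week in larvae that cannot pupariate, because many neuroblasts then become quiescent-like and lose the label. These clones were induced early and fixed after only 60 hours, when GFP still marks them reliably.

**Action:** Count GFP-positive neuroblasts through each clone while blind to genotype. Average the counts within each larva, then compare genotypes using larvae as replicates. Report the size difference with its confidence interval. No recount with an independent marker is needed.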